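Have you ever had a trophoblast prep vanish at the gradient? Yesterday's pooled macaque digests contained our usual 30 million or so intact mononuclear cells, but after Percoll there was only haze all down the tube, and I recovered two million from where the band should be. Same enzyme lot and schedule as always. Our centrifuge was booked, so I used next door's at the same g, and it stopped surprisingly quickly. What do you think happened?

My best bet is that next door's centrifuge had its brake on. A fast stop swirls the Percoll and smears the bands, which fits both the haze and the poor recovery. Your normal count beforehand largely clears the digestion.

I'd check these in order:

1. Look at the deceleration setting or ask who last used it. Next time, choose slow acceleration and no brake, typically at 1,200 g for 20 minutes. Coasting should take several minutes.
2. Confirm that it had a swinging-bucket rotor, was at room temperature and displayed g rather than rpm. Match all three to your usual run.
3. If those were right, suspect mixed layers or a dilution error. Remake the gradient from fresh stock, using nine parts Percoll to one part 10x HBSS.

Before risking more macaque tissue, spin a dummy gradient with alternate layers tinted with phenol red, and see whether they stay distinct.

If you kept the remaining gradient, the missing cells are probably in it. Dilute it at least fourfold with medium, pellet and check viability, though it may be poor after a night. Healthy cells can go over a fresh gradient. In future, keep every fraction until you've counted the band, and if your centrifuge is busy, the washed digest can wait an hour in cold medium with serum.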